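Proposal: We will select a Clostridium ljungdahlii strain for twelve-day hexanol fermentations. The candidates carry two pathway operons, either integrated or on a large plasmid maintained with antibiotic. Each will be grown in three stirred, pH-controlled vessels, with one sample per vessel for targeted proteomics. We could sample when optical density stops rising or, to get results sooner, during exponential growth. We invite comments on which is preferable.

Review: The quicker option assumes that how candidates begin tells you how they will continue. Whenever staying power contributes to success, a test given at the outset leaves it unmeasured, because nothing has yet had time to decline.

In this project, staying power means keeping the enzymes abundant well into a twelve-day run. The antibiotic doesn't guarantee that, since it selects only for resistance. An exponential sample could therefore show a draw and send a fading plasmid strain forward to scale-up.

I recommend the first option. Pathway levels that are similar early can diverge by stationary phase, with the plasmid's falling, although the supporting evidence is slight and no mechanism is established. Please add a pilot to find each candidate's plateau in these vessels, as bottle densities won't transfer. Specify harvesting on arrival at that plateau, under continued gassing, with antibiotic exposure matched as far as resistance allows. Sum the enzymes for each operon as well as overall, and state that final hexanol titers will prevail if they disagree with the early stationary ranking.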